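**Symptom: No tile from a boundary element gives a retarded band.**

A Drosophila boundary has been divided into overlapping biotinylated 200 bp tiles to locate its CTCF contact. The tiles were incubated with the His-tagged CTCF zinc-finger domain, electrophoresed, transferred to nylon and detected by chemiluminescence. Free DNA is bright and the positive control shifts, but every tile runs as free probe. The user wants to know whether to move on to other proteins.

**Possible cause:** The eleven-finger domain does not reliably bind every site recognised by intact fly CTCF. A working positive control proves activity on that sequence only, and longer exposure cannot reveal a complex that never formed. The blot is therefore inconclusive.

**Remedy:** Change the protein before abandoning CTCF.

1. Produce GST fused to the complete CTCF sequence in E. coli, where it can be made in active form. Verify that the roughly 120 kDa fusion is intact, and lower the induction temperature if it degrades.
2. Retest every tile in zinc-containing binding buffer, starting at 0.2 µg of protein and titrating. Use a 3.5% native gel to accommodate the large complexes.
3. Retain the positive control, and add GST-only and unrelated-DNA lanes.

**Interpretation:** Accept a tile that shifts only with the long fusion if the controls are clean, and mutate its motif if specificity is uncertain. Exclude a tile only when it stays free over a full-length series that shifts the positive control. Binding on a blot does not demonstrate occupancy in cells.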